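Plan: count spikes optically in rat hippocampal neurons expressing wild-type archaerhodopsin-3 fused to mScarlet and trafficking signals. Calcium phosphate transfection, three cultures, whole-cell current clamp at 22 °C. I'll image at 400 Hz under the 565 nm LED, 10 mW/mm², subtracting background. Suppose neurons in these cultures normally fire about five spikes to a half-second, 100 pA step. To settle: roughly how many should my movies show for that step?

Five spikes is the expectation only if imaging leaves the cell's excitability alone. Wild-type archaerhodopsin-3 is voltage sensitive, but it is also a working outward proton pump, the same one used to silence neurons. The 565 nm LED sits near its absorption peak, 10 mW/mm² is a typical silencing intensity, and the trafficking signals put more pump in the membrane.

A well-expressing cell should produce roughly 100 to several hundred picoamps of outward current throughout the movie, matching or exceeding my 100 pA step. Across a few hundred megohms, that means tens of millivolts of hyperpolarisation. Background subtraction cannot help, because the spikes themselves are prevented.

Running the step with the LED off and on will show this at the electrode. To count normal firing, I need a fast, non-pumping sensor, such as a QuasAr fusion or Ace-mScarlet.

As planned, weak expressers may keep a spike or two, but most movies should show no spikes.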